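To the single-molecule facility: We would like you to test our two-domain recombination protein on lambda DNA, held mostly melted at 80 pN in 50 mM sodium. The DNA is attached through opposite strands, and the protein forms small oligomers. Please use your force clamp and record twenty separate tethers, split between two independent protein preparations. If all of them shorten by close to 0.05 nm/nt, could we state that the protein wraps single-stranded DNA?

Thank you for the request. A rogue tether or a bad batch would be the usual objection, and agreement across twenty molecules and two preparations would answer it. Every replicate would, however, share one arrangement: along the melted regions, a strand under tension lies near another that carries none. Anything that splices parallel elastic lines together lets them split the burden, so they sit at a shorter length even though the total force is unchanged.

Your oligomers could provide those splices between the two lambda strands. Our clamp would still read 80 pN while each strand felt only 40. We would record a highly reproducible contraction, and you might publish wrapping for a protein that hardly deforms DNA.

That result alone would therefore not support the statement. For single-stranded DNA in your buffer, halving the load from 80 pN reduces extension from about 0.60 to 0.55 nm/nt, just the change you propose. Strand coupling would be the probable explanation, though a numerical match is not a direct observation of it.

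We suggest confirming that calculation with a bare-strand fit, and giving half of your booking to a true single strand. Please send a construct with both attachment labels on the same strand, so that we can digest the other. We will repeat the measurement at 80 pN in the same buffer, and record binding and washout to rule out poor occupancy. If the shortening largely disappears, it needed the second strand. Any claim of wrapping should rest on what the single strand does between about 10 and 80 pN.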